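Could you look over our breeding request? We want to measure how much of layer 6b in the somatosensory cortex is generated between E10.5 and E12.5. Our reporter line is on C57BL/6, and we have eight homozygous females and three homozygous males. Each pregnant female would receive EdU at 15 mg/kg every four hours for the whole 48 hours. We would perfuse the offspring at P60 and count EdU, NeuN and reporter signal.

I would redesign this around getting litters to weaning. Four-hour dosing leaves few gaps in labeling, but across E11.5–E12.5 it can leave almost no surviving pups, even with sturdy mothers.

1. Order ICR females and mate them to your reporter males, provided one reporter copy is enough.
2. Assign each dam to just one 24-hour window, because tolerance appears to change with embryonic stage.
3. For E10.5–E11.5, give six intraperitoneal injections of 15 mg/kg, four hours apart. Breed enough to absorb losing about four pups in ten.
4. For E11.5–E12.5, give only four such injections, six hours apart. Pups can survive this, but there is no firm survival figure.
5. Run pilot litters first, logging stillbirths and abandonment. If either is common, reduce the injection count and widen the gaps.
6. Confirm at birth that subplate labeling is several times denser than after one injection.

At P60, calculate EdU-positive, NeuN-positive cells divided by all NeuN-positive cells in the 50 µm above the white matter, at several rostrocaudal levels. The windows can overlap, so a sum near 100% does not prove complete labeling.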